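When does a control remove too much? Scrambling the connections of a simulated neural network erases learned wiring, but probably also destabilises firing by misplacing inhibition. Learning a particular arrangement then seems responsible for a gain that random wiring, suitably balanced, can almost match.

In HIV antibody mapping, a mutation that covers a bare patch with sugar also obstructs recognition of the site next door, so both sets of antibodies get assigned to the patch. Each test records two losses under one name.

Exercise

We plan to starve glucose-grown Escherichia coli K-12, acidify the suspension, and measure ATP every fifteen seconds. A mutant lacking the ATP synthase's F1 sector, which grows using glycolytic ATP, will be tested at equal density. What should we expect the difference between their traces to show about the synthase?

Solution

Here too, one alteration is assumed to spare everything else. The deletion corresponds to the scrambling or the added sugar, and substrate-level ATP production to stable firing or the adjoining site. Growth before starvation doesn't show that this route works afterwards. Expect a smaller rise in the mutant if the synthase contributes, but also if its metabolism has stalled. The difference could overstate the synthase's role.

For E. coli this is only a suspicion. It comes from Zymomonas, where, for unknown reasons, a starved F1 deletion can be flat after acid and sluggish on glucose, while a metabolically competent deletion of the FO channel still responds to acid.

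Run both deletions beside wild type, giving portions of each starved batch acid, mock or 5 mM glucose. A usable mutant should match wild type on glucose. Only then subtract its mock-corrected acid response. If neither passes, leave the synthase's share unquantified.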